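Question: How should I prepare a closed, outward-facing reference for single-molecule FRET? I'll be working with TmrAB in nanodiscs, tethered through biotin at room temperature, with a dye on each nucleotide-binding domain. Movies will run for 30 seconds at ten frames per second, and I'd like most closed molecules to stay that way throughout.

Best answer: The standard catalytic glutamate-to-glutamine mutation disables just one route to reopening, and such blocks achieve little when a backup works about as well. Some bacteria, for example, still flee acid after losing a receptor, because another covers for it. In bovine MRP1, the backup is reversal of closure, which opens the mutant in about 30 seconds, as quickly as wild type.

But the backup has to be fast enough to matter, and you have TmrAB in nanodiscs. Its mutant has a closed half-life of about 24 minutes, so only 1–2% of closed molecules should open during a movie.

Use the mutant. Preincubate it with saturating Mg-ATP to close it, keep ATP in the imaging buffer, and record as planned.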